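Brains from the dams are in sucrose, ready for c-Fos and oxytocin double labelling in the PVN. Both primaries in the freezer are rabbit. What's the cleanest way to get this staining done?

The cleanest route is to buy a guinea pig or mouse anti-oxytocin and keep the rabbit c-Fos. Incubate 30 to 40 µm floating sections in both for 48 hours at 4°C, then use cross-adsorbed secondaries.

To use what you have, stain sequentially, since Fos is nuclear and oxytocin cytoplasmic. Quench peroxidase, develop c-Fos with nickel DAB for black nuclei, quench again and block avidin and biotin if using ABC, then develop oxytocin with plain brown DAB. For fluorescence, detect c-Fos with tyramide, strip the antibodies in hot citrate, then stain oxytocin.

Pilot on spare sections, including one without the second primary to reveal carryover. If you're waiting on an antibody, cut once the brains sink and store the sections in cryoprotectant at minus 20°C.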